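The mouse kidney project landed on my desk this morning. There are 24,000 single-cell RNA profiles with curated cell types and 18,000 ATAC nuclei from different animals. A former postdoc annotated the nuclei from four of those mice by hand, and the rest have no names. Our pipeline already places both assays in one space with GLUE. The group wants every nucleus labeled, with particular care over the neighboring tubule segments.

Most people would start by attaching a linear classifier to the latent layer and training it on the RNA labels to pull those segments apart. I should resist that. The addition usually fails to improve transfer, and in GLUE it tends to lower accuracy even for types present in both assays. Perhaps it organizes the space around RNA distinctions that the nuclei do not follow, though that explanation is untested.

I'll run GLUE unsupervised, with counts and its peak–gene graph. Afterward, each nucleus gets the majority label of its 30 nearest RNA neighbors.

If the group wants to try supervision, I'll train with original loss + λ × RNA cross-entropy, including λ = 0, with identical seeds and the same neighbor vote. Two annotated mice will serve for choosing λ and two for evaluating it. The score will be mean per-type recall on ATAC nuclei of shared types, since tidier RNA clusters cannot settle this. I expect zero to win, and I'll switch only for a gain larger than the variation between runs.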